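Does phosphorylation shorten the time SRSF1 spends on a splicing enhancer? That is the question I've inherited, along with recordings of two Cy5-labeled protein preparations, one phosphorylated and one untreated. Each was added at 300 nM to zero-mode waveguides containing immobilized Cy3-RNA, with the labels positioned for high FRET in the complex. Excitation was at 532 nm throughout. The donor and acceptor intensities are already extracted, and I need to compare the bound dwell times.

Before comparing anything, I have to separate protein on the RNA from protein on the walls. Both can brighten the acceptor under 532 nm light, but only the former darkens the donor. FRET efficiency rises either way, bridging real events and adding spurious ones. If one preparation is stickier, I could mistake that for a change in kinetics.

I'll therefore classify on M = A × (D − D0)², which stays near zero while the donor sits at its unbound level. A and D are the acceptor and donor after background and bleed-through correction, and D0 is the median of the individual trace's high donor plateau. Donor blinks and bleached stretches must go first, since they could score as bound. Every trace then needs a single cutoff of its own, between baseline and the unmistakable anticorrelated events, because illumination varies among wells. Runs above it are my dwells.

I have no measured accuracy to lean on. For both preparations, I'll inspect the calls over the two channels and request a nonbinding RNA control with 300 nM labeled protein.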